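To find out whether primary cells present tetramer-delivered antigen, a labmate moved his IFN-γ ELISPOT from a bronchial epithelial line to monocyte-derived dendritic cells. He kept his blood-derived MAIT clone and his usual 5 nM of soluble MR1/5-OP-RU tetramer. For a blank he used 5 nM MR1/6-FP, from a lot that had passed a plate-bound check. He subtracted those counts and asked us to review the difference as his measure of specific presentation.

The blank contains concentrated MR1/6-FP together with dendritic cells. That combination can activate a clone even when the same reagent is silent on a plate. Coated tetramer tests direct recognition, whereas presenting cells take it up and can move its cargo onto their own MR1. His subtraction could therefore hide a real response to the control.

His dose also needs changing. Expect half-maximal responses around 0.2–1 pM with dendritic cells, several hundredfold below those with cell lines. The first three steps below matter most.

1. Titrate both tetramers at matched doses from 0.01 pM to 5 nM, with dendritic cells throughout.
2. Take background from dendritic cells plus clone without reagent. Plot 6-FP separately, watching for a flat stretch that rises at the top.
3. Pick a dose giving a clear, unsaturated 5-OP-RU signal while 6-FP matches background.
4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, and compare EC50 values by an extra sum-of-squares F-test. If 6-FP never plateaus, report where it leaves background.
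5. Follow up any rise with coated reagent, wells without dendritic cells, and anti-MR1 versus isotype. Block across the series, since a roughly thirtyfold shift in the agonist curve can be invisible at saturation.
6. When comparing with monomer or free ligand, multiply tetramer concentration by four, assuming full occupancy.
7. Confirm 5-OP-RU transfer with MR1-knockout presenting cells. The response should vanish, return with wild-type MR1, and stay absent with a mutant unable to present the ligand.

That last check would not establish 6-FP as an agonist. Trace agonists, increased surface MR1 and innate activation by contaminants are all untested explanations for an upturn. The evidence comes from a single clone, so he must measure whether and where it appears with his.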